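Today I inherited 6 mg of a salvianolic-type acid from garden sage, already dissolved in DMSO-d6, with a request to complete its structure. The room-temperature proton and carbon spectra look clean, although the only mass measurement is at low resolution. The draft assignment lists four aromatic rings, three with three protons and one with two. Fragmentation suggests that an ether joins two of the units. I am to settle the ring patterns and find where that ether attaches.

A rushed answer would call the two-proton ring tetrasubstituted and might put a substituent where a hydrogen belongs. In these acids, single aromatic and oxymethine signals can sink into the baseline while the rest look perfect. Their carbons can vanish too, so a blank in the carbon spectrum proves nothing.

First, I need a formula from high-resolution MS. I will calculate missing H = formula H − observed C–H − exchangeable H, without inventing hydroxyls to close the gap. If everything balances, I can assign normally. If both proton and carbon counts are about half those expected, I should consider symmetry.

Second, I will reintegrate against a sharp one-proton signal and pair up the couplings. A doublet of doublets near 8 and 2 Hz on that ring would demand a meta proton, visible or not.

Third comes the step that matters most. I will add a few microlitres of D2O to this same tube and reacquire. The OH and COOH signals will go, but I am looking for what arrives. Broad new aromatic or oxymethine peaks enter my count, however many there are.

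Fourth, if carbons or correlations are still absent, I will record HSQC and HMBC at about 328 K and extract the carbon shifts from the cross-peaks.

Fifth, if the broadening persists, I will try methanol-d4 or acetone-d6 and keep whichever conditions reveal the most.

Sixth, I will assign the rings and link the units by HMBC. If nothing correlates across the ether, I will use NOESY, paying particular attention to recovered protons, which may flank the linkage.

The evidence for this remedy is slim, and exchange between conformations or hydrogen-bonded states is only a possible cause, so the amount and temperature are starting values. I will be finished when each coupling has its partner and each atom in the formula has a place.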